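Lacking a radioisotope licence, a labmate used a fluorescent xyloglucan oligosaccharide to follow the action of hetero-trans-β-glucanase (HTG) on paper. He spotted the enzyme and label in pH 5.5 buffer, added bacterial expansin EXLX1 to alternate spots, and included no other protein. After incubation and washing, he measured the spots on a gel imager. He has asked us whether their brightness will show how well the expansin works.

It will not, whatever the detector. Expansin barely boosts HTG at the enzyme's preferred pH of 5.5, and any brightening here could be a general protein effect.

He should add bovine serum albumin to every spot, since genuine stimulation survives even a large excess. He should then repeat at pH 4.5, 5.5, 6 and 6.8, wash all papers identically, and choose the highest consistent ratio of blank-subtracted fluorescence with expansin to that without. Expect 4.5 to win, with 6–6.8 intermediate, although evidence is sparse and his own scan must confirm it.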